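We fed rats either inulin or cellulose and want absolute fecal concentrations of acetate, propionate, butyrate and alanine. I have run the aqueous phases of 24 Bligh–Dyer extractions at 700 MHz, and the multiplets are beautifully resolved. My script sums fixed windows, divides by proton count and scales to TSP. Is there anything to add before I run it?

Add a background check. Well-resolved multiplets can sit on a broad hump at 1–5 ppm that varies between rats, and your script would count it as metabolite. If overlaid baselines separate there, ideally switch to fecal water ultrafiltered through washed 3 kDa membranes.

To keep your existing spectra, ultrafilter matched aliquots from each diet as benchmarks. Replace every intensity with its height above the lowest point within ±W, then recenter blank regions on zero. Tune W from 175 Hz until the baselines resemble the benchmarks. Integrate with that one setting, omitting water.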